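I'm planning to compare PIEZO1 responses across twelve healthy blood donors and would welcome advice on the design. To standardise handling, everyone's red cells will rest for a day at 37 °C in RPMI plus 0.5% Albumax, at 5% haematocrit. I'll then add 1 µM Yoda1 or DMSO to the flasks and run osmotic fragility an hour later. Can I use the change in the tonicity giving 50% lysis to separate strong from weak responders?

That measure is suitable, but at one hour everyone could look like a nonresponder. Under your conditions, expect treated and vehicle curves to overlap for around 3 hours and separate at about 6, even though calcium entry and shape change take only minutes.

Collect each donor's cells at 6 and 24 hours, with their own DMSO control at both times. Subtract the Yoda1 midpoint from the DMSO midpoint, so that positive values indicate dehydration. If you add a functional test, take a fragility sample at that moment as well.

On each collection day, also suspend fresh, washed cells at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. Incubate with 1 µM Yoda1 or DMSO at 37 °C. Cells in this buffer dehydrate within 30 minutes, so you can catch a bad stock or assay before blaming a donor.

Whether PIEZO1 variant carriers follow the same schedule is unknown, so retain your one-hour sample. Base the main donor comparison on the 6- and 24-hour shifts.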